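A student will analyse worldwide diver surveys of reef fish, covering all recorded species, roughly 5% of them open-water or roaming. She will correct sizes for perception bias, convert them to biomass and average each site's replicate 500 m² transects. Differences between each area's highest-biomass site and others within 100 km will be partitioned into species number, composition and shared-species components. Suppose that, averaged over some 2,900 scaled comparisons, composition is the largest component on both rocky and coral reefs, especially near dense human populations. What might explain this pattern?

I picture myself as a jack cruising along the reef. My school crosses the transect for a minute, gets counted and leaves. We could make this the area's highest-biomass site and seem lost from neighbours we visit tomorrow. Correcting our sizes would not fix that, and choosing the maximum favours such lucky encounters.

Could visitors like me drive the whole pattern? We can weigh more than our 5% share of species suggests, but replicate transects dilute a brief visit, and scaling limits the influence of extreme comparisons. We would have to dominate reference sites across both reef types, especially near people, where large roamers tend to be depleted. Some inflation seems likelier than a changed ranking.

Now I am a resident grouper or large wrasse. I am here before the diver arrives and remain afterwards. I grow slowly and fishers target me, so near towns I persist mainly in refuges. My disappearance removes far more biomass than losing an average species.

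I would therefore read the pattern as selective absence of large, high-biomass species from poorer sites, most plausibly through fishing, with habitat differences contributing. Which species are missing matters more than their number alone, although population density only indirectly implicates fishing.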